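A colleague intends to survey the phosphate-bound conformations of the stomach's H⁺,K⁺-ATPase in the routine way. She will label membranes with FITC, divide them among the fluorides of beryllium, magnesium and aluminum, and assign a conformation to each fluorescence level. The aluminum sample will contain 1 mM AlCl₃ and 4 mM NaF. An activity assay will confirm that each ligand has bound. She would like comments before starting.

Take aluminum fluoride out of the fluorescence series. At that concentration it sharply dims the labeled gastric pump, apparently artifactually, and her scheme would turn the drop into a conformation of its own. The activity assay would not alert her, since the labeled enzyme remains about as sensitive as usual to all three analogs.

The rest of the survey needs a reference of genuine E2P, made with 5 mM MgCl₂ and 5 mM phosphate. Against it she should run beryllium fluoride (1 mM BeSO₄, 4 mM NaF, 1 mM MgCl₂) and magnesium fluoride (5 mM MgCl₂, 10 mM NaF). She can expect E2P and beryllium fluoride to brighten the sample by roughly 8%, and magnesium fluoride to dim it by a similar amount.

Her aluminum recipe is still usable for structural work or radiolabeled antagonist binding, with any antagonist-containing sample described as the antagonist-bound enzyme. I recommend going ahead with two analogs and E2P in the fluorimeter, and moving the aluminum sample to a binding assay.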